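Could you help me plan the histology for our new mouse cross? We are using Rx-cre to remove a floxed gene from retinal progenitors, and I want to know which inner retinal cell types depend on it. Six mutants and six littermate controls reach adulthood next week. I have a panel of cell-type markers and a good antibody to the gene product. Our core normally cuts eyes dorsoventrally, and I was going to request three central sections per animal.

Please change the section plane before you book. Rx-cre may delete fully on the nasal side but only patchily elsewhere. Dorsoventral sections would then include cells with an intact gene and understate any loss.

1. Mark the dorsal pole while each eye is still in place, and keep left and right apart. You need both facts to find nasal.
2. Stain oriented wholemounts from the first animals for the gene product. The evidence for a nasal bias comes from a single colony, so let your own staining define the deleted region, without reference to where cells are missing.
3. If nasal retina is clear of protein, request nasotemporal sections through the optic nerve head. Base your main result on nasal fields, matched to controls for position, and list temporal fields separately.
4. Count each cell type individually, because a broad marker can hide a selective loss. Survey all wholemount quadrants too, as indirect losses need not track local deletion.
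5. Where a depleted type normally expresses the protein in adults, co-stain its survivors. Labelled cells escaped Cre, while unlabelled cells can persist without the protein.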